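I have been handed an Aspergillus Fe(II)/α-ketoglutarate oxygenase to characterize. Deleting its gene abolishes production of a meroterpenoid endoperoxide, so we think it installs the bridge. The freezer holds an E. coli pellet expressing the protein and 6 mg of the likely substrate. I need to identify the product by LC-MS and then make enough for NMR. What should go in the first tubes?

I should leave iron out of the main reaction and rely on what copurifies, which means avoiding chelators during purification. My habitual supplement would leave mostly free Fe(II), kept reduced by ascorbate, which could rearrange an endoperoxide without changing its mass. I might spend all my substrate characterizing an artifact.

I will mix 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5. Only a comparison tube gets 100 µM FeSO₄. One control gets 1 mM EDTA, and another lacks α-ketoglutarate. I will incubate at 30 °C, sample early and at 2.5 hours, and quench without acid.

Then I will compare retention times at +31.990 and +47.985 Da. If iron swaps one peak for another of equal mass, I scale up without it. Evidence for this artifact is thin, so I will also check whether Fe(II) and ascorbate alone isomerize my product.

Should the unsupplemented protein be inactive, I can load it with iron and desalt it.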